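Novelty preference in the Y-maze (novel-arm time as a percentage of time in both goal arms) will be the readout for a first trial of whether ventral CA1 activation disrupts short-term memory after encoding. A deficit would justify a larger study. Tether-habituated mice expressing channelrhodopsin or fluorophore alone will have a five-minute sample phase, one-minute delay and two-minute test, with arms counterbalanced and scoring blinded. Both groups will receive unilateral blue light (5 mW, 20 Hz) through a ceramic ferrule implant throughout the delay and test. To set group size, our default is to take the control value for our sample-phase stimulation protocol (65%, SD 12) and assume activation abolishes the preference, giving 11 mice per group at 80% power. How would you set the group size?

Your arithmetic holds: a fall from 65% to 50% with an SD of 12 is a standardised effect of 1.25, needing about 11 mice per group. Those 15 points, though, come from controls that received light during sampling, and yours will receive it while choosing.

Tether habituation, counterbalancing and blinding cover the cable, arm bias and scoring. Heating should be small at a pulsed 5 mW and is shared by both groups. But some light never stays in the tissue. It can escape at the ferrule junction and through the translucent ceramic, so unless that connection is covered, each mouse carries a visible 20 Hz flicker just when it needs to use the surrounding cues. That could distract it and weaken novelty preference without any channelrhodopsin.

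Illuminating both groups keeps the comparison fair, but it does not preserve the distance between controls and chance, which is the whole effect you are powering for. If controls scored 60%, you would need about 24 per group, and at 57.5% about 42, even with complete abolition. At 60%, 11 per group would give under 50% power, so you could easily abandon a real effect. Your sample-phase data cannot exclude this, because the light was off during that test.

I would therefore not fix the number at 11 yet. Cover the ferrule and sleeve with opaque material, then run about a dozen separate fluorophore-only mice with light throughout the delay and test. Calculate group size from their margin above 50% and their SD, leaning towards a smaller margin because that mean will have a standard error of about 3.5 points. Budget provisionally for about 24 per group, and start the comparison once controls show a clear preference under this lighting.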